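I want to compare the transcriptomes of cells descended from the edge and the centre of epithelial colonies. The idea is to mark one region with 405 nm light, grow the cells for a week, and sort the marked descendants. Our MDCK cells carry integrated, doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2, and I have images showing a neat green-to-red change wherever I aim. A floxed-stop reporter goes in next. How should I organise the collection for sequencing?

Rebuild the line with Cre-PhoCl-ERT2-linker-ERT2 before collecting anything. Use full-length Cre with a free N-terminus and a glycine-serine linker of about seven residues. Your images establish photoconversion, which can occur without recombination in stable cells carrying the flanked protein. That protein needs two cleavages, whereas the replacement sheds both anchors with one. The evidence is limited and the cause unsettled, so test your present line alongside.

Sort for low induced green fluorescence before adding the reporter. Try 2-10 nM doxycycline for 24 hours, wash, and promptly give three 30-second pulses of 405 nm light at 0.5 mW/mm², four hours apart.

After five to six days, score switching in untreated, light-only, doxycycline-only and doubly treated cultures. Choose the dose with the highest (doubly treated − untreated)/(doxycycline-only − untreated) that supplies enough cells for libraries.

Then mark edges and centres in separate replicate dishes, keeping a doxycycline-only dish in every batch. Cells that switch in darkness can come from anywhere in a colony and will dilute positional differences, so sequence only when marking clearly exceeds that background.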